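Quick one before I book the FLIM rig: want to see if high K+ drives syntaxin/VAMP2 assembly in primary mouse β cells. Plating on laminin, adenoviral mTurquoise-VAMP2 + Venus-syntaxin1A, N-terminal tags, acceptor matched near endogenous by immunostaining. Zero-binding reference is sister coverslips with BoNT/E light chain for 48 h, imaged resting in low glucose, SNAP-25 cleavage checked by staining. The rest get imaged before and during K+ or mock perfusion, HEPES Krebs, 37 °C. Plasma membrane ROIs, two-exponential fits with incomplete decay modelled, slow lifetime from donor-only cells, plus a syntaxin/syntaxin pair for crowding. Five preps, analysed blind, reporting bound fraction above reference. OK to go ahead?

Let's start with what the toxin reference measures. BoNT/E removes the C-terminal end of SNAP-25, which blocks fusion but may leave partly zippered complexes, and syntaxin can also bind VAMP2 weakly on its own. Two days without secretion could shift membrane composition too, so the reference may sit above true zero. However, we are asking about a change within the same cells, compared with mock perfusion, and a fixed offset cancels in that subtraction. Reporting the fraction above reference also avoids claiming absolute occupancy.

Next, could K+ raise FRET without any assembly? Exocytosis delivers VAMP2 to a membrane containing acceptor, which could increase chance encounters. Near-endogenous acceptor levels limit that, and the syntaxin pair shows whether general packing changes, although syntaxin's own clustering makes it an imperfect stand-in. Complexes left after fusion will contribute as well, but those are assembled SNAREs. They would only mislead us if we claimed to be measuring priming specifically.

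Then we have the fluorophores. N-terminal tags on both proteins face the cytosol, so neither experiences the pH jump when a granule opens. Depolarisation may acidify the cytosol slightly, but mTurquoise is insensitive in that range, and any loss of Venus absorbance would tend to hide a rise. The long donor lifetime could bias the fits through carryover between pulses, but we have modelled that and anchored the slow component. Syntaxin's tag is some distance from the SNARE bundle, so we may miss some complexes, which makes a flat result less informative than a rise.

I would go ahead and book the rig as planned. I am fairly confident that none of these risks undermines the paired comparison, and a rise beyond mock and the crowding pair would reasonably support increased syntaxin/VAMP2 assembly at the membrane.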